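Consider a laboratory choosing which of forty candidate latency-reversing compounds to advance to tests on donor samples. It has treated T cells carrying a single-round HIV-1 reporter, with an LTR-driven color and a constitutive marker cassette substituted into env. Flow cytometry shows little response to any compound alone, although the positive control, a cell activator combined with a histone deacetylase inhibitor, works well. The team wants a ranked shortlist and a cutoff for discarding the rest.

A ranking is meaningful only if the reporter can respond. Here the cassette occupies the tat/rev intron, where it can deplete Tat and Rev and produce silence that resists useful drugs. The positive control does not exclude this, because that combination can largely overcome Tat deficiency.

Discard nothing yet. The effect has not appeared consistently across laboratories, so check it locally. Compare spliced tat/rev RNA, normalized to gag, after transfecting the reporter and its parent. Test PMA and ionomycin without the inhibitor, and supply Tat and Rev separately in trans. Low RNA with weak stimulation suggests a construct defect.

The remedy is to relocate the cassette downstream of the second tat and rev coding exons, sacrificing Nef and inactivating env by a separate deletion. Validate this version against the parent too. Because the latent fraction falls with increasing inoculum, compare old and new reporters at matched total infection.

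Then repeat the screen in one transduced pool. Rank compounds by the increase over vehicle in double-positive cells as a fraction of all marker-positive cells.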